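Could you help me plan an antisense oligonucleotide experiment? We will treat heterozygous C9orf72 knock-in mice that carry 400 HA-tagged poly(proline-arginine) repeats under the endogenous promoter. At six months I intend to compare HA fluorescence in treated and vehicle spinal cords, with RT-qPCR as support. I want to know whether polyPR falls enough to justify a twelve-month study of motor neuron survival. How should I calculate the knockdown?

First establish that you can measure polyPR in untreated mice. This design can express it and lose motor neurons while showing no anti-HA or anti-PR fluorescence, so both groups could look blank whatever the drug does. Transcript levels cannot stand in for protein.

1. Reserve unfixed cord from every animal. Homogenize in RIPA containing 2% SDS and inhibitors, sonicate, and centrifuge at room temperature for 20 minutes at 13,000g.
2. Assay supernatants at equal total protein by Meso Scale Discovery sandwich immunoassay, using PR32B3 at 2 µg/ml to capture and detect. Include wild-type and poly(glycine-arginine) lysates for background and specificity.
3. The assay is known to detect polyPR at three months. Confirm detection at your age, and use a dilution series to check that signal tracks amount.
4. Within that linear range, calculate fractional knockdown as 1 − (treated − wild type)/(vehicle − wild type).

If vehicle lysates are positive and their sections blank, describe polyPR as expressed with unknown localization, and base the survival study decision on the lysate knockdown.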